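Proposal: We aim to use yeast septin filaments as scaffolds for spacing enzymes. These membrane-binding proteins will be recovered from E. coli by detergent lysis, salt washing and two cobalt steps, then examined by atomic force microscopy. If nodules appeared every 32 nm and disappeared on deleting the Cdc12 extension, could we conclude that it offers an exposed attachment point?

Review: This infers a substance from a silhouette, and so risks counting anything similarly shaped as the target. In virus-infected bacterial cultures, for example, image analysis scores clumps of cells as biofilm even when they contain no biofilm matrix.

Your nodules might likewise contain little protein, and you could be attaching enzymes to a covered site. Judging from imaging, septins can carry bacterial lipid through all those steps as periodic clusters. Deletion removes a domain together with its cargo, so it would show only that the nodules require the extension.

Add a direct lipid test for both constructs. Analyze chloroform and methanol extracts, plus a buffer blank, for phospholipids and detergent by mass spectrometry. Until then, describe any nodules that fuse as putative co-purified lipid clusters.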